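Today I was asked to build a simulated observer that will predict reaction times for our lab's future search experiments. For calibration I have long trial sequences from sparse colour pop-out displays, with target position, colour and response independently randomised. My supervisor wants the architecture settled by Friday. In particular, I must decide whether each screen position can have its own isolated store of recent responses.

First I must estimate different-position response priming across lags one to eight jointly. Lag one alone could suggest isolated stores while older responses carry across positions, and every simulation would inherit that mistake. Isolation requires ruling out meaningful transfer both immediately and over a predefined older window.

I will then build decaying response traces shared everywhere, kept strictly local, or weighted by exp(−distance/σ), and compare their AIC, held-out predictions and lag profiles. Delayed spread is only tentatively supported, so our own sequences must decide the architecture.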